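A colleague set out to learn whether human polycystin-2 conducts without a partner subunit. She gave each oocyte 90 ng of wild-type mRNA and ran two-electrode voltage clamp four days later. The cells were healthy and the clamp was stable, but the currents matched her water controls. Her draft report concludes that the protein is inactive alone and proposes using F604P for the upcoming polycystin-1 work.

The conclusion is premature. Her dose is suitable, but it can leave oocytes apparently silent through day 5 and still produce clear current on day 7, with no partner present. She should repeat the 90 ng injection, culture spare cells for a full week, and compare them with equally old water controls. Because this timing rests on one laboratory's experience, she should sample day 5 as well.

The F604P proposal also needs revising. Beyond gating differently, that mutant can lose inward current with polycystin-1, whereas wild type gains it.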